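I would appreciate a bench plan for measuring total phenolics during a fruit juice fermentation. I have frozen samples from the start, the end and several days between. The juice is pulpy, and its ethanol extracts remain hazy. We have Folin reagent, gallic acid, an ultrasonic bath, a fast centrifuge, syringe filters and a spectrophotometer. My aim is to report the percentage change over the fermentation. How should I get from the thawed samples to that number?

A quick assay of cleared extracts could understate the values by roughly a fifth to a third and distort your percentage change. Solids can hold reactive material even after sonication, and their share may shift during fermentation, so no fixed correction works. Hard centrifugation can lose at least as much as a filter. Develop the colour with the solids present, and remove them just before reading.

1. Mix each thawed juice and sonicate one volume with four volumes of ethanol for 30 minutes.

2. Resuspend the extract whenever you dilute it or take an aliquot.

3. Carry out the entire Folin reaction, including the carbonate incubation, on the hazy aliquot. Stagger the tubes, since filtering is slow and reaction times must match.

4. Pass each reacted mixture through 0.22 μm Nylon 66 and read promptly at 760 nm. Handle standards and reagent blanks identically.

5. Calculate gallic acid equivalents as total dilution factor × (blank-corrected absorbance − intercept) / slope. The percentage change is 100 × (final value / initial value − 1).

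6. Compare filtered and unfiltered reacted standards to see whether the membrane takes up colour. Include a filtered sample blank without colour reagent, and confirm that two dilutions agree.

7. Assay some extracts in both orders, including the first and last days. The percentage shortfall is 100 × (1 − result cleared before / result cleared after). This check matters because the supporting evidence covers only one juice and one membrane. Neither a straight calibration line nor good recovery of a soluble spike can replace it.

If the shortfall is negligible, you may clear first. If workload forces you to, use a gentle spin followed by filtration throughout, and label the values as the clarified fraction. In either case, Folin detects other reductants too, so the extra response may not all be phenolic.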